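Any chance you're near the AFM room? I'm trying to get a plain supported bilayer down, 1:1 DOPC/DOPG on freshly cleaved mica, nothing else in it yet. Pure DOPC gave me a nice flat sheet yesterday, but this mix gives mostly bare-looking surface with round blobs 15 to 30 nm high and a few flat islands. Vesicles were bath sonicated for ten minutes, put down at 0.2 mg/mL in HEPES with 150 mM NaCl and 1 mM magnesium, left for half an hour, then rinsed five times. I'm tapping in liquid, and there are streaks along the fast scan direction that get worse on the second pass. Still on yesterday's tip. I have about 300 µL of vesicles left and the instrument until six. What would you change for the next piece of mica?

I'd add calcium. Mica and DOPG are both negative, and 1 mM magnesium bridges them poorly, so those blobs are probably unruptured vesicles that your tip is dragging.

- Take 100 µL of vesicles and sonicate until clear, which leaves enough for two more tries.
- Add calcium chloride to 3 mM just before depositing on fresh mica, since it aggregates the stock. Incubate covered for 30 minutes at about 37 °C.
- Rinse gently with calcium buffer, never letting the surface dry, and image in it with a new tip at minimal force.

If it's still patchy, try 5 mM calcium, or drop to 25% DOPG if your experiment allows. Before discarding the current sample, scan a small square hard and zoom out. A hole about 4 nm deep means that "bare" surface is already bilayer.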